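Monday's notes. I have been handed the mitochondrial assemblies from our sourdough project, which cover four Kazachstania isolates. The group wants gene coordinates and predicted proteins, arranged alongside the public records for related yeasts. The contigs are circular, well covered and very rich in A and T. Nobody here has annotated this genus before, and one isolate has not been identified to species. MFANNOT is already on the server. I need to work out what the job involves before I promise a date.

My instinct is to select table 3, since these are budding yeasts. But that would allow MFANNOT to begin genes at AUA, and with flanks like these it will often find one ahead of the real start. I would get overlong proteins with no internal stops to warn me. I therefore need to settle boundaries and amino acids separately.

First, I will run all four assemblies with `-g 4` and keep those coordinates. This is the choice that matters most. UGA is still tryptophan and the stops are unchanged, so I risk no premature termination.

Second, I will infer each isolate's code with Codetta. Threonine at CUN means table 3, whereas leucine means table 4 and no need to retranslate. I expect threonine. If AUA looks like isoleucine, I should consider a custom table, although a rare codon may not give me a firm answer.

Third, I will extract and join the exons and translate them with the inferred code. Assuming that is table 3, MFANNOT's own proteins must go, because they will be wrong at every CUN and AUA. I must also change the translation table in the exported files.

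Fourth, the public records need the same curation before I add them. Otherwise I could mistake someone's software setting for a difference between species.

Fifth, I will check that every core gene starts with AUG and compare N-termini and lengths with curated homologs. An overhang beginning at AUA before the conserved methionine is the warning sign. I would guess at a few to a few dozen residues, but that rests only on base composition. A second run under table 3 would show me the actual shifts. Direct evidence of another initiator would override my preference for AUG.

Last, I will look for truncations, readthroughs and misplaced introns. Some Kazachstania have genuine +1 frameshifts that neither table handles, so my schedule needs room for manual annotation.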